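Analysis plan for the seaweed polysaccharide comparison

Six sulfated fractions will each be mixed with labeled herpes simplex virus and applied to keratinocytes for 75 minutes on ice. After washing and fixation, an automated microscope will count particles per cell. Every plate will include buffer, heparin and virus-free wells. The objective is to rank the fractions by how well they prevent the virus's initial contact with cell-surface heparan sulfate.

The cold counts will serve as the primary endpoint. Such counts fall short when unchanged binding is used to claim that all attachment is spared, since firmer binding at 37°C may be missed. Our objective concerns initial tethering, which this assay measures and heparin validates, so no warm arm is required.

After subtracting virus-free background, we will calculate inhibition as 1 − (treated count / buffer count) within each plate. Fractions will be ranked at equal concentrations, with confidence intervals across independent experiments. Conclusions will refer to initial attachment.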